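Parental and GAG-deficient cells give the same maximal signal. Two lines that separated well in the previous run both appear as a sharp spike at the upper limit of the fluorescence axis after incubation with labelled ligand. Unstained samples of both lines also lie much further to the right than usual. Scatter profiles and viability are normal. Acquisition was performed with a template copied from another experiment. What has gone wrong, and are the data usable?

The fluorescence detector's voltage or gain is almost certainly too high, carried over from the copied template. The unstained cells have moved too, which ligand binding can't explain, and a spike at the upper limit means that events are off scale. Both lines are being assigned the same maximum value, however different their true brightness.

The stained data aren't usable for comparing binding, because rescaling or compensation can't recover clipped values. The exception is if the template merely restricted the displayed axis, so open the FCS files at full range first. If the events still sit at the detector's maximum, you need to reacquire. Scatter and viability remain usable, provided the viability channel was unaffected.

To confirm the cause, compare the voltage or gain stored in these files with that from the good run. Check that the laser, filter and parameter (area or height) match too.

For the repeat, I'd do the following:

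- Restore the previous settings and clear any inherited compensation.
- Preview the brightest sample, normally parental cells with the most ligand, and adjust the gain until its upper tail is at least half a decade below the limit.
- Check that unstained cells are still on scale, then record everything without changing settings.
- Rerun leftover samples if they are from the same day and have been kept cold and dark. Otherwise stain afresh, since bound ligand can dissociate or be internalised.

If the settings turn out to match the good run, run the instrument's QC beads. Shifted beads point to an instrument problem for the facility to check. Normal beads suggest fluorescent contamination or carryover in the unstained samples, so clean the fluidics and run fresh cells in fresh buffer first.

Nothing here suggests that your GAG-deficient line has lost its phenotype. Once separation is back, save a dedicated template and record a fluorescent bead's median intensity as the target for future runs.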